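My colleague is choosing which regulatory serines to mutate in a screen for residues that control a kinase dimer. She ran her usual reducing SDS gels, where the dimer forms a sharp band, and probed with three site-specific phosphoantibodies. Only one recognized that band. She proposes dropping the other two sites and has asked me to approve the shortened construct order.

Keep all three sites for now. A dimer that survives SDS can conceal some phosphosites on a blot while exposing others, so one working antibody does not validate the two negatives. Incubate the sample in reducing 2× SDS loading buffer for longer, exploring 5, 15, 30 and 60 minutes at 95°C, since no universal condition is known. Take the shortest time at which a total-kinase blot shows the dimer nearly gone and the monomer increased. Probe those released monomers with all three antibodies alongside the usual preparation, and then decide which constructs to order.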